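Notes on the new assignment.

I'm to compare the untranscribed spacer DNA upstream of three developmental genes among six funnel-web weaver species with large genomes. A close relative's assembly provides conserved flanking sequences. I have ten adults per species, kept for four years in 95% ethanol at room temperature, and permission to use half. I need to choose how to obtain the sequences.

Running out of material would be the obvious fear, but five animals per species is ample.

My instinct is to use DNA because the specimens are old, and I should question any choice based on presumed damage. Small pieces of a signal often survive processing, and dismissing them wastes information if they contain the answer. Spiders stored like mine can retain enough RNA for thousands of coding sequences, probably because dehydration slows its decay.

Mine may well have that RNA too. But my targets are untranscribed, so even a perfect transcriptome would omit them. How much RNA survives cannot affect this comparison. I'll extract genomic DNA from legs, design primers from the conserved flanks, amplify the three regions, and sequence both strands. Then I'll align the spacers across the six species.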